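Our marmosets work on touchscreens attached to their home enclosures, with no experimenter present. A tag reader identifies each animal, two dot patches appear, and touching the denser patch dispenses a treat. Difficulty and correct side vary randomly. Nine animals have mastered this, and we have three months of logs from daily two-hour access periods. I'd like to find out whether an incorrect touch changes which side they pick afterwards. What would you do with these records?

Most people would regress choice on recent outcomes across the whole log, perhaps cutting the end of each day. But a marmoset can lose interest, tap one side for a while, and then recover. Those episodes survive trimming, escape daily intercepts, and can supply enough errors to flip an estimate from switching to repeating. Base your answer on engagement inferred for every trial.

Treat each access period as a session. For each animal, fit a GLM-HMM, in which hidden states persist across trials and each has its own logistic dependence on density difference and side bias. Compare one to four states by held-out session likelihood, restarting each fit several times. Left-tapping and right-tapping may emerge separately. Recognise engagement by a steep psychometric curve and high accuracy on easy displays. Start by requiring a posterior probability of 0.8, then check other thresholds.

Next, build seven lags within sessions, before removing any trials. The predictor win_k is +1 for a rewarded right touch k trials earlier, −1 for a rewarded left touch, and zero otherwise. Define err_k equivalently for incorrect touches. Fit

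logit P(right) = session bias + density terms + Σ(a_k·win_k + b_k·err_k)

to engaged, disengaged and all trials. A negative b_k means moving away from the failed side. Present all three fits with between-animal intervals and error counts, since attentive animals may leave few errors to analyse.

Look for two signs of contamination in both the full and engaged sets: error weights that remain positive and nearly level across lags, and repetition that strengthens with each successive error. If the full set shows neither, and a single state predicts just as well, you can skip the split.

Finally, generate artificial marmosets that change state but have no history effects, and process them identically. This shows how much switching the sorting alone creates. The reversal has little evidence across tasks, so judge your weights against that distribution, and settle the states without regard to the sign they yield.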